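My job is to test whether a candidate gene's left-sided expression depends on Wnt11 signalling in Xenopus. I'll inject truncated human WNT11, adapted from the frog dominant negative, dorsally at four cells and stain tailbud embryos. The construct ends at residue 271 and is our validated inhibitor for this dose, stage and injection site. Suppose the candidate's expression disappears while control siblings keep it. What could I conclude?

This is a shortened protein whose design comes from another species, which makes me pause. A cut that suits one relative can leave another feeble, probably because the product is unstable. With Wnt11, the human protein does poorly at the aligned endpoint and better 12 residues earlier, while the frog protein has the opposite preference. Anyone trusting alignment alone could overestimate the inhibition.

But that mistake requires potency to be assumed from the relative. Ours is established for this exact construct, in these embryos, delivered in this way, so a fresh series of endpoints would settle nothing that I need to know.

I'll use it with the ordinary sibling controls. Loss of expression would support dependence on signalling that this inhibitor blocks, whether directly or through earlier left-right patterning.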